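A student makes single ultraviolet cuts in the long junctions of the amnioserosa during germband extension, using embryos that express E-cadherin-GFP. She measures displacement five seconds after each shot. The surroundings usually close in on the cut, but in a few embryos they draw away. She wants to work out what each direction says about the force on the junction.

Each displacement is the response to everything the pulse damaged. These thin cells overlap, so the damaged volume often includes a nucleus under the junction, and nuclear hits are associated with outward movement. An outward result therefore has two candidate sources, released tension and nuclear injury, which cadherin cannot distinguish.

It follows that isolating tension requires seeing nuclei. Add histone-RFP, take a stack before firing, choose junctions with no nucleus underneath, and reimage afterwards. Consider tension only if outward movement survives excluding the hits. The association's mechanism is unknown, so check it by deliberately cutting over nuclei too.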